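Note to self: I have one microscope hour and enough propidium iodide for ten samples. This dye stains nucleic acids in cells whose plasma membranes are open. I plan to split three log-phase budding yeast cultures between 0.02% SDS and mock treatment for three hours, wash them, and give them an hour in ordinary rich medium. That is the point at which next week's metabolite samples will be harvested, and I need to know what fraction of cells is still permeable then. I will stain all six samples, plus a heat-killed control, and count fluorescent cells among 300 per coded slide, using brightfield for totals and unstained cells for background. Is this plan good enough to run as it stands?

The quantity needed is the fraction of cells that are permeable at the moment of harvest, so the test of this plan is whether anything else could produce the same count of red cells.

Propidium iodide can enter both dead yeast and stressed cells that later reseal. That ambiguity would undermine a viability estimate, but both kinds of cell are permeable and both belong in this count. Cells that opened in SDS and resealed during the recovery hour should stay dark, which is also the right answer for that time point.

Residual detergent could let dye in during staining and mimic lasting damage. However, the starting concentration is only 0.02%, and a wash and an hour in rich medium come before the dye. Any effect of the remaining trace would also be present in next week's cells. Damage from centrifugation or handling would appear in the paired mocks, while the unstained cells show how much fluorescence arises without dye.

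A low count could mislead if staining failed, but the heat-killed control would expose that. It could also arise if damaged cells disintegrated or were lost in the wash. Those cells would be equally absent from the metabolite harvest, so the population being counted is still the relevant one. Open cells might conceivably lose so much nucleic acid that they look negative, although yeast walls generally retain enough for staining, and wholesale emptying after this mild, short exposure seems unlikely.

That leaves precision and resources. Counting 300 cells gives a 95% sampling margin of about six percentage points at worst, and three split cultures show how much the result varies between cultures. Coding guards against biased scoring of dim cells. Seven stained samples fit within the dye supply, and roughly seven minutes per slide, including the unstained one, makes for a busy but workable hour.

None of the competing explanations is likely to distort the answer, and confidence in the design is high. The plan is good enough to run as it stands.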